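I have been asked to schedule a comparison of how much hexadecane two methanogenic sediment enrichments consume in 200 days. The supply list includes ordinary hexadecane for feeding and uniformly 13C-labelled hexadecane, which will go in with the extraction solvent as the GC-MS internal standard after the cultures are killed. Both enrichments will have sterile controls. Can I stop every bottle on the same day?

The labelled hexadecane makes me pause, because methanogenic cultures fed on it can start many weeks behind those fed the ordinary compound. That would matter if I were comparing labelled and unlabelled incubations. Here, though, the label enters only after the cells are dead, so it cannot affect their growth. Every culture gets the same substrate, and the question concerns consumption over a fixed period. I'll stop all bottles on day 200, add the standard, and compare the remaining hexadecane with that in the sterile controls.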